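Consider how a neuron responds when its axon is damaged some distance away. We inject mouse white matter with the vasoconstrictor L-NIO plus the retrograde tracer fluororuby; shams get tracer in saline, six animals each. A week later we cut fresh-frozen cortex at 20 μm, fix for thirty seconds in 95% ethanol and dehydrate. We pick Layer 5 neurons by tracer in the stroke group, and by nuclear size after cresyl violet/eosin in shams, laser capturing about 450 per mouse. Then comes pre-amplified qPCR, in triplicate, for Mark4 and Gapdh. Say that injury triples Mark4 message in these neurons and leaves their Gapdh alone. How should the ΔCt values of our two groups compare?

ΔCt is the Mark4 Ct minus the Gapdh Ct. With efficient amplification, tripling Mark4 brings its Ct forward by log₂3, or about 1.6 cycles, while differences in captured material shift both genes together. Pre-amplification preserves this comparison as long as it stays exponential.

One concern is that a 20 μm section includes glia and neuropil around each neuron. Layer 5 pyramidal cell bodies are large and rich in RNA, however, and occupy much of that thickness, so they should dominate the capture. If other cells supplied roughly a fifth of the baseline signal for both genes, a threefold rise would appear as 2.6-fold, or about 1.4 cycles. Erasing the difference would require overwhelming contamination or a large opposing glial change, which is unlikely in cortex away from the lesion.

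The groups are also selected differently. Tracer identifies neurons whose axons reach the injection site, whereas nuclear size samples large Layer 5 neurons more generally. These populations overlap substantially, and the sham population would need about three times the baseline Mark4-to-Gapdh ratio to cancel the effect. Nothing given suggests that. Any labelled but uninjured neurons in the stroke group would only soften the rise.

Finally, only the sham sections are stained, which could reduce their RNA yield or integrity. Brief staining should affect short amplicons from both transcripts similarly, so most of that loss cancels in ΔCt. A residual bias of a fraction of a cycle is plausible, but one of 1.6 cycles is unlikely.

The stroke group should therefore have the lower ΔCt, by about 1.6 cycles or slightly less after dilution by neighbouring material. For example, a sham value of 8.0 would correspond to roughly 6.4–6.7 after stroke. Taking stroke minus sham, ΔΔCt should approach −1.6, giving a relative expression close to threefold.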